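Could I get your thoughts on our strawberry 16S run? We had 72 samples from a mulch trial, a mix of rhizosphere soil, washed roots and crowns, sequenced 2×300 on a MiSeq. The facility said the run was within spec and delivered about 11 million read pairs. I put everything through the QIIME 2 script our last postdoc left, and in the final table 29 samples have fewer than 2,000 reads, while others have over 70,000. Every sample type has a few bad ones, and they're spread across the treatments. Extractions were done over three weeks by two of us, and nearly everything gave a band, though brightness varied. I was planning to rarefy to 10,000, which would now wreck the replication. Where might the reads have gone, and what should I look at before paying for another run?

My best bet is that the script is discarding reads, probably through truncation settings that don't suit this run. You averaged about 150,000 pairs per sample, so compare the demultiplexing summary with the DADA2 denoising stats and find where those 29 samples drop.

1. If they drop at merging, the reads were probably cut too short. The two truncation lengths should exceed your longest primer-trimmed amplicon by about 20 bases combined. For V3–V4, try 260 forward and 200 reverse after primer removal, quality permitting.
2. If they drop at filtering, truncate the poor tails earlier while preserving overlap, or raise the reverse expected errors limit from 2 to 4.
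3. If they start low, suspect uneven pooling, especially if they gave faint bands. Check the index assignments and undetermined reads too.
4. If they drop at chimera removal, primers may still be attached. Remove them with cutadapt, confirming that the script lists the ones you used.
5. If they drop at taxonomic filtering, you amplified strawberry chloroplasts and mitochondria. PNA blockers would help roots and crowns, but this wouldn't explain the soils.

Test new settings on a few good and bad samples, then reprocess all 72 together. Only pay to re-pool or re-amplify samples that really lack bacterial reads, including a few good ones to check for run effects. Rarefaction curves may also show that 5,000 reads is enough.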